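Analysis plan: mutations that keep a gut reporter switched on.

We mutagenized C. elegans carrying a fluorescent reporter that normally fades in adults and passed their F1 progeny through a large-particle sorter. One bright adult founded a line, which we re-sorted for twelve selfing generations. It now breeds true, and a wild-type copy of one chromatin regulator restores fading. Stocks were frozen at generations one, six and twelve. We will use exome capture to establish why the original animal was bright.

The primary sample will be generation one, unbackcrossed, compared with the parental reporter strain. We will retain heterozygous and homozygous missense, nonsense, splice and frameshift calls, including those in essential genes. Calls need neither lie near an allele fraction of 0.5 nor persist in later stocks.

We chose this sample because a bright F1 could carry single recessive loss-of-function alleles in two cooperating genes. If one suffices when homozygous, repeated sorting can fix it while a lethal or sterile partner disappears. Generation twelve would still breed true and respond to single-gene rescue.

After mapping, we will knock down every candidate by RNAi in the parental strain, treating negatives as inconclusive. We will also recreate the regulator allele and score both zygosities with the original sorting gate. If heterozygotes match the founder, the search ends. Otherwise, we will compare large numbers of double heterozygotes with each single heterozygote, keeping lethal or sterile alleles balanced. Brightness confined to the doubles will support an interaction. This direct test is needed because evidence for partner loss is limited and its frequency is unknown.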